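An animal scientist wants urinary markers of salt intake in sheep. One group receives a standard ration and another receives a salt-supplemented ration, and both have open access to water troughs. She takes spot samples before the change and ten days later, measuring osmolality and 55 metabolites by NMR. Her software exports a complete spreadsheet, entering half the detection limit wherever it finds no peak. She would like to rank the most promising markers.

Verify that each metabolite is measurable in the most dilute urine and follows osmolality before dividing by it.

**1. Why might immediate division put the wrong markers on top?**

Salt-fed sheep drink more and may produce weaker urine. If their osmolality halves, the software's placeholder doubles after division, although nothing was detected. Any real compound whose concentration ignores dilution gets the same boost.

**2. How does she decide which numbers to trust?**

She restores placeholders to censored nondetects, inspects fits in the weakest samples, and counts values under the quantification limit by ration and day. A few low measurements can stay, flagged. A metabolite that is largely unquantifiable on day ten cannot be ranked this way, however good its baseline.

**3. Which trustworthy metabolites can be normalized?**

She plots raw concentration against osmolality logarithmically, including within groups, where a true salt response is less likely to distort the slope. For slopes near one, she models log(concentration/osmolality). Essentially constant metabolites are assessed separately, undivided. Borderline slopes have no validated rule, so she considers their uncertainty and the assay's repeatability.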